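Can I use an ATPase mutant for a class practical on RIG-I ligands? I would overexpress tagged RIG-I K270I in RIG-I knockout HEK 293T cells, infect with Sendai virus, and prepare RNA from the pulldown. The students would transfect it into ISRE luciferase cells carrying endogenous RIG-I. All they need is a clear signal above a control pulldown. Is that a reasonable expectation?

Yes, it is. The ATPase mutant that causes trouble in this experiment is E373Q, which binds ATP but fails to hydrolyze it. When overexpressed in these cells during Sendai or measles infection, it brings down plenty of RNA, yet that RNA leaves an ISRE reporter near background at a dose where wild type's works well.

Your construct is K270I, which is defective in ATP binding. The RNA it recovers from Sendai-infected cells is about as stimulatory as the RNA recovered by wild type. An ATPase defect alone does not predict an inactive pulldown, so you have no reason to change constructs or raise the dose.

Run the practical in the ordinary way. Prepare a GFP pulldown from infected cells alongside yours to define background, and extract and quantify both RNAs. Have the students transfect 250 ng into 2.5×10^5 reporter cells per well of a 24-well plate, then read luciferase at 24 hours. Expect clear induction over the GFP sample, and go ahead with K270I.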